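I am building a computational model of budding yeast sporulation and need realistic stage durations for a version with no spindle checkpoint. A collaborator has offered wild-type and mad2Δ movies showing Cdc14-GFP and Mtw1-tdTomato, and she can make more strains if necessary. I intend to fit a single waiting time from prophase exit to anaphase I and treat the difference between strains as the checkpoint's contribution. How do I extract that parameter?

In mad2Δ and mad1Δ meiosis, Cdc14 is often released before the kinetochores split at metaphase I, whereas bulk loss of the cohesin Rec8 still accompanies anaphase I in mad2Δ. A parameter fitted to release would therefore credit the checkpoint with too much delay. The mutant is also slow to reach metaphase and quick to leave it, so your model needs two waiting times.

1. Ask for Rec8-GFP Mtw1-tdTomato versions of wild type, mad2Δ and mad3Δ. Any Cdc14 tag belongs in another color or strain.
2. Compare Rec8 intensity with poleward separation in trial movies of each genotype. Confirm that loss and separation coincide, and settle on one scoring rule.
3. Set t0 where scattered kinetochores gather again. Starting at spindle formation could miss the early delay.
4. Set t1 where the cluster becomes two.
5. Set t2 at the first frame of rapid, persistent loss of bulk Rec8. Do not wait for zero signal, because pericentromeric Rec8 survives until meiosis II.
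6. Fit t1 − t0 and t2 − t1 separately, and report t2 − t0 as well.
7. In the Cdc14 movies, subtract splitting time from release time for each cell and plot the distribution. Retain the negative values, since discarding them biases the mutant sample.

If tagging Rec8 is impractical in your main strain, use the beginning of sustained spindle elongation. Verify it against Rec8 in a companion strain, as faulty attachments might change spindle length.

For simple checkpoint removal, I would take parameters from mad3Δ. It shortens metaphase similarly without reordering events, although it has its own defect in chromosome association with the spindle. Do not assign effects unique to mad2Δ to the checkpoint.

Avoid applying an assumed correction to the old movies. The offset between release and Rec8 loss is not established within single cells, so estimate it against a shared landmark such as splitting. The reversal's cause is unresolved, and you should not assume it extends to mitosis, meiosis II or other species.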